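A protein supplied far beyond its usual level can squeeze together the readings you hope to separate. Cells packed with the receptor P2Y1 contain enough spontaneously active copies to engage its binding partner, arrestin, without stimulation. An activating drug then produces little further signal.

Likewise, bacteria built to detect a chemical through the activator BjaR switch on their reporter unprompted when BjaR is too plentiful. Weakening its production widens the gap between uninduced and induced cultures. Neither assay's lost range can be recovered by repetition.

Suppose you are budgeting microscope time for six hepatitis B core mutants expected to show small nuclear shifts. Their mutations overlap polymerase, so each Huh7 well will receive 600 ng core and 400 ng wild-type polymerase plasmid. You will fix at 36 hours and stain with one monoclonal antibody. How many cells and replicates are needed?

Sample size depends on the gap between groups, which a lavishly supplied ingredient may narrow. Polymerase occupies the position of P2Y1 or BjaR, though its effect is different: it tends to keep core cytoplasmic, by an unconfirmed mechanism. You could count thousands of cells and still pass over real nuclear mutants. Settle the helper dose first.

1. Start polymerase below one-fifth of the core plasmid's mass, here 125 ng with 875 ng.
2. Pilot a nuclear mutant with less polymerase and with none, keeping core constant and balancing with empty vector. Go lower if nuclear signal improves.
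3. Establish your wild-type baseline, which may be nuclear early or at low expression. Match dose, timing and antibody, and blot for comparable expression.
4. Then budget for about 500 core-positive cells per coded sample in each of three independent experiments.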